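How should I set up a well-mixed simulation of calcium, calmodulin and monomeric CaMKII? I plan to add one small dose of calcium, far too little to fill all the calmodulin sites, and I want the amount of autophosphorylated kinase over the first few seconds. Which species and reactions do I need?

Follow calmodulin's two lobes kinetically. The tempting alternative is to compute fully loaded calmodulin (CaM4) at equilibrium and let it alone bind kinase, but in your regime that can give around a hundred times the autophosphorylation of the kinetic scheme.

Allow zero, one or two ions on each lobe, and include all nine combinations both free and attached to kinase. Connect them by mass action, choosing constants that satisfy dissociation data and microscopic reversibility. Make free plus bound calcium equal your dose throughout. Then let paired subunits phosphorylate at about 1 per second with CaM4, and 10 to 20 times slower with just one lobe loaded.

This scheme probably yields less because the two lobes are seldom full simultaneously, although unequal constants or different treatment of calcium depletion can also separate the models widely.

For fewer equations, load each lobe's two ions together. The resulting four-state kinetics stays within about twofold of the full version. Use one of these kinetic schemes unless the equilibrium version, set up as you would really run it, agrees at your sampling times.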